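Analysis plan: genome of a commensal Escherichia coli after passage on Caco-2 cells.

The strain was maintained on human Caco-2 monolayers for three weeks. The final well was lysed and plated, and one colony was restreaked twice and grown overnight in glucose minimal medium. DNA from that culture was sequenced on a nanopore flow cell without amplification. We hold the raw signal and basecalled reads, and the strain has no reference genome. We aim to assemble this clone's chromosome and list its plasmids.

The natural first choice is to assemble all reads of adequate quality, and we will do so.

That choice goes wrong when a library is dominated by mammalian DNA. Host repeats can escape alignment to the host genome, inflate the apparent bacterial depth and assemble into false plasmids. For native DNA from a Dam-positive bacterium, one would then also select reads carrying Dam 6-methyladenine. Our DNA, however, came from a restreaked colony grown in minimal medium. The human material was left behind at plating, so methylation selection would have no host reads to remove and could discard real reads from small plasmids.

1. We will trim adapters, remove low-quality reads and inspect the length distribution. Short reads will be retained because they may represent small plasmids.
2. We will estimate depth as retained bases divided by an expected genome size of 5 million bases. If depth greatly exceeds 100-fold, we will subsample to about that level and save the full set.
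3. We will assemble with Flye and polish with a model matched to the flow cell and basecaller.
4. We will inspect the graph for a circular chromosome of plausible size and for separate circular contigs.
5. We will map the full read set back, checking for even coverage and for reads spanning each circular junction. Unmapped reads will be examined for missed plasmids.
6. We will annotate the contigs, confirm the species and look for replication genes on each candidate plasmid. Small circles will be checked for artificial duplication.

Library preparation can underrepresent small circular molecules, so any expected plasmid that is missing will be tested by PCR. The report will give the length, depth and circularity of each replicon in this clone.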